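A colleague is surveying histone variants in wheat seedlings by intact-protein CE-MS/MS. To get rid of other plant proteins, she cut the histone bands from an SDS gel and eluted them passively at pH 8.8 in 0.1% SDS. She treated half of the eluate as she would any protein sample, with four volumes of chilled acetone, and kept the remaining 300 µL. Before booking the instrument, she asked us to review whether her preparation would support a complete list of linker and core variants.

The survey should use the reserved eluate, precipitated with trichloroacetic acid (TCA). Adding acetone directly to histones in alkaline SDS tends to favor H4 and can leave no detectable H1, so her list could omit the linker variants altogether. It can also create a ladder of peaks 98 Da apart, weakening real signals and suggesting forms that the plant never made. Base-driven condensation of acetone into protein-reactive products is the likely source. Her chilled solvent offers no assurance, and neither would a shorter incubation. Switching to gel filtration or methanol/chloroform/water would risk heavy losses of some histones too.

She should add 100 µL of 100% (w/v) TCA, drop by drop, to the 300 µL and mix by inversion. At this final concentration of 25%, H1 is retained and the pellet can be redissolved. After 30 minutes on ice, she should centrifuge for 10 minutes at 10,000 × g and 4 °C, then pipette off the liquid.

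Acetone should be safer once the pellet is acidic. Two brief, ice-cold washes of 500 µL are needed, each with a 5-minute spin at 16,000 × g and 4 °C. She should then air-dry for 20 minutes at room temperature, dissolve the material in 100 µL of LC-MS water, and dry it under vacuum. Only with the acetone gone should she add 50 mM ammonium acetate, pH 9, in a volume suited to her yield.

Support for this approach is slim and comes from purified commercial histones, so she needs a control containing all five families, at her own load and SDS level. Comparing its starting material, eluate and dissolved pellet on a gel will show where each band is lost. Its spectra should retain H1 and show no ladder absent from the untreated control. Finally, H4 deserves particular attention because TCA favors the larger H1. She should divide each family's signal by its fractional recovery before comparing families.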